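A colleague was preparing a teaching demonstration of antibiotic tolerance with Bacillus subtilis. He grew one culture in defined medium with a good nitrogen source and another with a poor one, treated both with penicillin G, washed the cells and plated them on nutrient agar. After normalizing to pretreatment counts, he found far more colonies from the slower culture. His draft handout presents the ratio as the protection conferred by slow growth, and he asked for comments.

The handout assumes that a survivor from either flask is equally likely to form a colony. Pretreatment normalization cannot establish this, because those cells were uninjured. Penicillin damages walls, and cells able to recover in defined liquid may die on rich agar. If the fast culture loses most of its survivors that way and the slow one loses few, a severalfold advantage can look like a hundredfold one. Whether B. subtilis behaves this way needs checking, as the evidence comes from other species.

He should repeat the experiment with most probable number counting. Each washed sample goes through at least three tenfold series, 50 µL into 450 µL, in the medium it was treated in, minus penicillin. The final wells must stay sterile. Once no additional wells grow, which may take days, an MPN table gives the concentration. Survival is the treated MPN divided by the pretreatment MPN.

He should also plate those suspensions and check agreement for each nitrogen source separately. Meanwhile, the handout should report recovery on nutrient agar and say that the difference in killing may be much smaller.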